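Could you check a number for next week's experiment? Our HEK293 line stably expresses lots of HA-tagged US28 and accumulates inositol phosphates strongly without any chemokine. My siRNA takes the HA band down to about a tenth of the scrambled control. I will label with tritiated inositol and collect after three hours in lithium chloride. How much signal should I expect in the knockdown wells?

Plan on about half the control signal above background. Scaling with the band would predict 10%, roughly fivefold too low. US28 behaves as though it has a large receptor reserve even without ligand, probably because a little receptor nearly saturates the downstream pathway.

That estimate rests on limited evidence, so titrate your siRNA and measure protein and inositol phosphates in parallel. Subtract the background from parental cells and read your prediction from the resulting curve. Even wells with no visible band may signal strongly, so use a knockout if you need zero activity.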